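A treatment that is too strong, or acts for too long, can injure the system under study, and the injury is easily credited to something more interesting. In fruit flies, warmth can switch on a protein that stops smell neurons from signalling. At high levels it also damages their axons, so a change in nerve structure may be wrongly attributed to silence. Fly workers therefore seek the weakest induction that blocks transmission.

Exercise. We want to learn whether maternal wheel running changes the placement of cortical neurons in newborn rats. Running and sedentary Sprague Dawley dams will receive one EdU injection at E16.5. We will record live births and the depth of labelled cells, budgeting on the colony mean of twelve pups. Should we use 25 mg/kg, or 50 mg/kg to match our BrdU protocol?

Solution. A marker assumed to be passive will spend days inside developing animals, and with enough exposure a marker becomes a treatment of its own. EdU is our counterpart of the silencing protein, and the litter is what may suffer. At the higher dose, both groups could fall short of twelve pups per dam. We would lose samples, and anyone comparing the runners with colony records might blame exercise.

The fly remedy transfers only partly. Induction can be shortened, but incorporated EdU stays in DNA, and injecting later offers no assured protection. We have to work with the dose.

Choose 25 mg/kg. EdU is more toxic than BrdU, and a single injection above about that level can reduce rat litters, probably by harming cells over later divisions. Between 10 and 25 mg/kg, neurons are readily detected and litters change little. Order in batches, and check the first sedentary litters against colony records. If they are small but well labelled, go towards 10 mg/kg in both groups before buying more dams.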